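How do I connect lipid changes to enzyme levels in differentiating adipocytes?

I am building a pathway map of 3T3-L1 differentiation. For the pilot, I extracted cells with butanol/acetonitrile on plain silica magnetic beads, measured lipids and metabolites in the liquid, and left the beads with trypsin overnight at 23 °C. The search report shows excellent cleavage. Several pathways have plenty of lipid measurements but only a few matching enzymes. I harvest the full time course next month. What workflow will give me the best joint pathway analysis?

Change the digestion before you harvest, because your map can only use enzymes that you detect. On these beads, heat-stable rapid trypsin at 60 °C should identify roughly a quarter more proteins than your present procedure, with better sequence coverage. Your cleavage report says nothing about protein that never came off the silica. Indeed, a cool overnight digest can score best on cleavage and worst on depth.

1. Extract each sample with 420 µL of cold 3:1 n-butanol:acetonitrile, and add 80 µL of aqueous beads at 10:1 beads:protein. Both 400 and 700 nm beads suit proteomics, but 400 nm tends to give more metabolite features.
2. Sonicate cold for five minutes and rest on ice for five. Collect the liquid on a magnet for lipids and metabolites.
3. Resuspend beads holding 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
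4. Add rapid trypsin at 1:10 enzyme:protein and shake at 1,000 rpm and 60 °C for 40 minutes. This is the step that matters most. A 1:25 dose for 60 minutes is nearly as good, and there is no need to extend to 90. Ordinary trypsin may not tolerate this temperature.
5. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.
6. Prepare every time point identically. Use the proteins you quantified as the enrichment background, and do not interpret an undetected enzyme as absent.

The advantage is not established across cell types, so try both digests on spare adipocytes first, with about four replicates each at equal protein input. Rank them by protein and peptide identifications, coverage and reproducibility, keeping missed cleavages secondary.

If protein or lipid depth outweighs everything else, consider biphasic methyl-tert-butyl ether extraction. Dissolve its pellet in 8 M urea, dilute to 1 M, and digest overnight. Expect somewhat more proteins, at the price of extra handling and noisier metabolite measurements.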